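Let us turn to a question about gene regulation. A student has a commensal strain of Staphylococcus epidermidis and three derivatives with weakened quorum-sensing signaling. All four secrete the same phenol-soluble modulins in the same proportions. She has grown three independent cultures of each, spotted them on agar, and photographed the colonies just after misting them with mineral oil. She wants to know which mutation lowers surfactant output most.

A hasty answer would get the distance wrong by measuring across the whole halo, which counts the colony itself as surfactant spread. It might also declare a winner from a single plate. Both mistakes are easy to avoid with the photographs she already has.

Some of you will have a deeper worry. Halo width depends partly on how well a molecule travels. When we compare isolates that make different peptides, one whose surfactant stays near the colony can look weaker than it is. In that setting we also suspend colonies in water and see how far drops of the extract spread on Parafilm, because that requires no movement across agar.

But look at what her strains secrete. They make the same peptides in the same proportions. Whatever limits travel for one strain limits it for all four, so none gains an advantage from its chemistry. The ordinary halo comparison is appropriate, and she can go ahead with it.

Here is the procedure from the beginning. First, spot 5 µL of each culture on 1.5% tryptic soy agar, including the parent in every run. Second, grow all the plates for the same time, say 20 hours at 37°C. Third, mist with oil and photograph immediately. That is the point she has reached. Fourth, measure from the edge of each colony to the edge of its halo, noting whether the colonies grew comparably. Fifth, calculate the mean and the variation across the independent cultures. Finally, subtract each mutant's mean from the parent's mean and order the reductions, calling any that fall within replicate error of each other a tie.

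Given comparable growth, the mutant with the narrowest halo has lost the most output. She should report this as a ranking supported by widths in millimeters, because a halo does not give a peptide concentration, and half the width need not mean half the peptide.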